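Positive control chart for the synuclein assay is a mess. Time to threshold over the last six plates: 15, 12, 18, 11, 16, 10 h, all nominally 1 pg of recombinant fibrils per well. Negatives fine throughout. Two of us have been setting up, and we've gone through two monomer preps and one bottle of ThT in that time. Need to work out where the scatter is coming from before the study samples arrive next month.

My first bet is a difference in how the two of us prepare the control. The plates alternate between slow (15, 18, 16 h) and fast (12, 11, 10 h), with each set fairly tight, though six points could do that by chance. The single ThT bottle is an unlikely cause.

1. I'll label each plate by operator, monomer prep and whether the control dilution was fresh or frozen. If we took turns, that points to handling. If the preps were used one after the other, they can't explain the zigzag.
2. To confirm, we'll each dilute the same fibril aliquot and test both series with both monomer preps on one plate, with at least four wells per combination plus negatives. One person will load everything, and we'll swap roles for a repeat.
3. If timing follows the dilution series, we'll standardise thawing, sonication, mixing and waiting time, and use low-binding tubes, since picogram amounts are easily lost to plastic.
4. If it follows the monomer, I'll check concentration and filtration, then reserve one prep for the study.
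5. If it follows neither, I'll compare our master mixes, beads, reader temperature logs and threshold settings.

If either of us reuses frozen dilutions, I'll add fresh and once-frozen portions of one dilution to that plate. Snap-freezing and thawing dilute fibrils in water can shorten lags, so leftovers might explain the fast runs.

Before the samples arrive, I'll freeze single-use aliquots of concentrated fibrils, to be diluted on the day, and we'll each run three plates to set provisional control limits.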